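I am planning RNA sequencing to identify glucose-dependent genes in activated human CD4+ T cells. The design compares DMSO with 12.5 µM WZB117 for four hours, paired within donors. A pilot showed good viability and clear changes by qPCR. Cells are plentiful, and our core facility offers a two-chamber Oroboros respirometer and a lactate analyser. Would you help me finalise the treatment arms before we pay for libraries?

An expression profile records everything a drug does to a cell, including effects unrelated to its intended target. WZB117 can reduce respiration in activated human CD4+ T cells from 1 µM, but complete glycolytic arrest requires close to 100 µM. Your gene list could therefore mix responses to reduced respiration with responses to partial glucose restriction, even with excellent viability. Those thresholds rest on limited, serum-free work and other labs' experience is mixed, so test them before sequencing.

1. Load both chambers with cells in glucose-free medium containing glutamine, and wait for stable oxygen flux.
2. Add DMSO to one and drug to the other, then follow them for about 25 minutes. Use fresh cells for each of 1, 5, 12.5, 25, 50 and 100 µM, cleaning thoroughly between runs.
3. Divide final flux by initial flux in each chamber, then divide the drug value by the DMSO value. Give this result the most weight, as a loss without glucose present cannot be due to reduced glucose transport.
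4. Bring glucose to 1 g/L and sample lactate over matched intervals. Add 2-deoxyglucose to 4.5 g/L to confirm that accumulation stops.
5. Compute the glycolytic block as 1 − (glucose-driven lactate rate with drug/rate with DMSO).
6. Approve a concentration only if the block is strong and both respiration and viability remain within the DMSO range across donors. Repeat the check after four hours in your culture medium, because serum and glucose may alter potency.

Budget for the likelihood that every concentration fails. Your arms should then be glucose-fed, glucose-withdrawn and glucose-restored cells. If you retain a WZB117 arm, label it as inhibiting both pathways, and include a respiratory inhibitor adjusted to give the same fall in oxygen flux. Genes that respond to both compounds cannot be assigned to glucose from the drug data alone.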